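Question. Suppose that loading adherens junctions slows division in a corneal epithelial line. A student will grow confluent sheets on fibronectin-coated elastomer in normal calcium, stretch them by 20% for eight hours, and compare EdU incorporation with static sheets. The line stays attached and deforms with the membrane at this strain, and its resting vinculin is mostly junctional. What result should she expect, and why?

Model answer. Poor strain transfer is the obvious concern, but these cells follow the membrane. More important is that the force arrives through a structure that can itself signal. If the means of delivering a stimulus encourages what the stimulus discourages, the response shrinks or vanishes.

Force reaches these junctions through matrix adhesions, where focal adhesion kinase (FAK) can promote growth, however little vinculin is there at rest. She may therefore see no decrease and wrongly reject junctional inhibition. Such cancellation probably occurs in squamous carcinoma cells, but reports are mixed, and in cornea it is only a suspicion.

To check, she should compare stretched and static sheets with and without a FAK inhibitor, added two hours beforehand and kept throughout. She can titrate PF-573228 from 10 µM, using phospho-FAK staining to see whether stretch raises the signal and the drug blocks it. A masked decrease should then emerge, and α-catenin knockdown, tested against control knockdown under the same inhibition, should remove it.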